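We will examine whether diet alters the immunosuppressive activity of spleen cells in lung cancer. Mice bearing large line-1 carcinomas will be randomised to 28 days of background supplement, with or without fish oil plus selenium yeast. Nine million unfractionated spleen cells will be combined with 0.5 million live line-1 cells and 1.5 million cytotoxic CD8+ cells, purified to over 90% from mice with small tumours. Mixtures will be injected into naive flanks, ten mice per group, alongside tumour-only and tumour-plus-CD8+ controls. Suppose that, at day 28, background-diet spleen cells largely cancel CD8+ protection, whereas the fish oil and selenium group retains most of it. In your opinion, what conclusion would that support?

Your readout is the net effect of everything in the inoculum, so I'd first ask whether T cells among the nine million spleen cells could supply protection themselves. Spleens from mice with large carcinomas are usually swollen with myeloid cells. At a rough 2–8% CD8+ cells, you would carry over 0.2–0.7 million, alongside 1.5 million purified effectors. That isn't negligible, but what matters is the difference between diets, probably a few hundred thousand cells.

For those cells to explain the result with suppression unchanged, they would have to restore most of the protection in an environment that nearly silences 1.5 million effectors. They would need to be much more potent or resistant to suppression, despite coming from animals with prolonged, heavy tumour exposure. They may contribute, but I doubt they are the main explanation. Tumour plus each spleen preparation, without purified CD8+ cells, would measure their contribution if you want to make a mechanistic claim.

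The other consideration is that the diet might shrink the donors' tumours, which would itself reduce suppressor accumulation. That would still be an effect of the randomised diet, but an indirect one, so record donor tumour and spleen weights. Direct action of the supplements on the recipients' tumours is implausible, since you transfer only cells.

I'd conclude that fish oil plus selenium yeast reduces the net immunosuppressive activity of spleen cells from tumour-bearing mice, measured as their ability to block CD8+ protection in vivo. The result would not distinguish fewer suppressor cells from weaker ones, identify the cell type, or separate the two additives. Phenotyping the spleens and transferring equal numbers of sorted myeloid or regulatory T cells would be the natural next step.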